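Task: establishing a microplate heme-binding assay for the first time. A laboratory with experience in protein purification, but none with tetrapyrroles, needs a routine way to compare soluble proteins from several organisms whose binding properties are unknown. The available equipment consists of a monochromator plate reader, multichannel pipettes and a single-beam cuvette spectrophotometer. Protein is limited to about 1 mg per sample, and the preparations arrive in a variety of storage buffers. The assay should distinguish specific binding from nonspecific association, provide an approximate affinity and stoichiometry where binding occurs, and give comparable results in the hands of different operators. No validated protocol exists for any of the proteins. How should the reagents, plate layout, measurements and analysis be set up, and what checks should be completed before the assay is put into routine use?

Use absorbance difference titrations in 100 µL half-area plates.

1. Exchange proteins into 50 mM HEPES, 150 mM NaCl, pH 7.4, removing imidazole, reductants and preferably His tags.
2. Prepare hemin fresh in 0.1 M NaOH, shield from light, and quantify in NaOH (385 nm, 58.4 mM⁻¹ cm⁻¹).
3. Test 5 µM protein against twelve hemin concentrations (0 to 20 µM) in duplicate, with matched protein-free wells.
4. Include apomyoglobin (positive), lysozyme (negative) and albumin (comparator).
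5. Scan 350 to 700 nm at 25 °C until stable, then subtract blanks. A distinct, saturable Soret shift suggests specificity. Before scoring a negative, follow it for six hours with and without 5 mM DTT, since some proteins bind slowly and reductant may help. DTT can alter heme, so age matched blanks alongside.
6. Fit a quadratic binding model for stoichiometry and apparent Kd, reporting submicromolar affinities as upper limits.
7. Before routine use, confirm linearity, cuvette agreement, complex survival through gel filtration, and roughly 20% agreement across operators and days.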